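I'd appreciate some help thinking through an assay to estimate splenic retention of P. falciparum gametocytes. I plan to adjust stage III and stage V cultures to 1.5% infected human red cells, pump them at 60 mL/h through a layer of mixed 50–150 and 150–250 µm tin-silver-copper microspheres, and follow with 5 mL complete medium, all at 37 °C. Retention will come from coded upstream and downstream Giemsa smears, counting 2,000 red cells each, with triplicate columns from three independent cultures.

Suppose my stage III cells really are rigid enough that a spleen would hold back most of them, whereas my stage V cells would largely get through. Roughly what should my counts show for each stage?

I'll start with what the cells touch. The alloy could release a little metal or adsorb some cells, but contact is brief and the protein in complete medium should limit sticking. Holding everything at 37 °C avoids the cooling that encourages mature gametocytes to activate, and the 5 mL rinse should recover cells left in the void volume. I don't expect those steps to distort the comparison much.

That leaves me asking whether the beads impose the same squeeze as a spleen, whose slits are roughly 1–2 µm wide or less. The opening between three touching, equal spheres is about 0.15 times their diameter. Even the smallest beads, at 50 µm, therefore leave openings of nearly 8 µm, while 100–250 µm beads leave roughly 15–40 µm. Mixing the sizes fills some large voids, but it won't create a continuous barrier of micron-wide gaps. A gametocyte-infected cell is only about 3–6 µm across its short axis, so even a rigid one can pass without deforming. A few might lodge where beads touch, but most of the flow will take the wide channels.

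I would therefore expect about 30 infected cells per 2,000 upstream and about 30 downstream for both stages. That means retention near zero, with counting noise of roughly five or six cells per smear, and stage III would misleadingly look as filterable as stage V.

To see the difference, I would use beads ten times smaller, mixing 5–15 and 15–25 µm, and check that the layer retains heat-stiffened red cells while passing normal ones. As a rough illustration, 70–90% retention of stage III would then leave 3–9 infected cells per 2,000 downstream, while 10–30% retention of stage V would leave 21–27.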